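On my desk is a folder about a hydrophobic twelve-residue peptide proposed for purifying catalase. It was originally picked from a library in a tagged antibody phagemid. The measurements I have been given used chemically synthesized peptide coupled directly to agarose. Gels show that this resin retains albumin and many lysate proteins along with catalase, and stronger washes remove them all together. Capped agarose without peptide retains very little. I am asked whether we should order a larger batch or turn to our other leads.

We should turn to the other leads and skip the larger order. This resin is not selective enough to purify catalase under the conditions tested.

The peptide's origin did make me pause. A short hydrophobic peptide can look nonspecific while it is attached to p3 through an antibody vector's long stretch of tags and spacers. Had this folder held phage ELISAs with high blocker-only signals, I would have asked for the same peptide on a three-alanine spacer before deciding, however clean the control phage looked.

But these gels come from synthetic peptide on agarose. The phagemid linker is nowhere in the experiment, so shortening it could neither explain nor cure the contamination. The peptide has already been tested on the support we mean to use, and the capped agarose shows that the support alone accounts for little of the binding.

I'll record it as nonselective on this resin. Next I'll have small amounts of the remaining leads coupled at comparable densities, apply the same lysate, and compare the flow-through, washes and eluates on gels.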